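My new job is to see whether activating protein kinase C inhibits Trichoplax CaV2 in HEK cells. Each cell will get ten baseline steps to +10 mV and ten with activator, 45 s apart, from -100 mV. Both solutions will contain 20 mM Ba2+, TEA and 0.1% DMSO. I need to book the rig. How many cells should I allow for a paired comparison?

Solvent effects are the obvious concern, but DMSO is matched throughout. What isn't matched is position in the sequence, since treatment always comes second. If probing a system wears down its response, any before-and-after test finds a decrease, and replication only makes the false difference more convincing.

My treated readings are pulses eleven to twenty, so I could report inhibition from an activator that does nothing. Trichoplax CaV2 is known to pass less Ba2+ current with each pulse, the same unexplained decline that corrupts its current-voltage curves. Even 60 s at -100 mV doesn't prevent it, so my 45 s won't.

I can't choose a sample size until that's removed. Every sweep will include 50 ms at -200 mV, leading straight into the test step, which stops the decline. I'll book a pilot session of twenty such sweeps per cell in vehicle alone, checking for steady peaks and leak. Then I'll calculate the cell number from the scatter in those paired differences and the smallest inhibition we care about.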